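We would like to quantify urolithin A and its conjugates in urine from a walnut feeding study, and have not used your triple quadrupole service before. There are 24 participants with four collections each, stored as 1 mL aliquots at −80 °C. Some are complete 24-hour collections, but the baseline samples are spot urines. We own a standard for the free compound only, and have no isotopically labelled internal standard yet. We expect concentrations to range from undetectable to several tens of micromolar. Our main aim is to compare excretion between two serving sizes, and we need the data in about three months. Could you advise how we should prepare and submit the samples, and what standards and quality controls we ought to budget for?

Please send one unthawed 1 mL aliquot per collection (96 tubes) on dry ice, with a manifest giving coded ID, collection type, duration and total volume.

We recommend measuring total urolithin A after enzymatic hydrolysis, which suits your standard and main aim. Urine contains mostly glucuronide, and quantifying conjugates individually would require their own standards.

Please budget for:

- Labelled urolithin A, ordered now because delivery could limit your schedule. A structural analogue with matrix-matched calibration is the fallback.
- β-Glucuronidase/sulfatase, plus urolithin A glucuronide to verify hydrolysis.
- Isourolithin A to confirm isomer separation, and urolithin B if you want metabotypes.
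- Calibration in urolithin-free urine, roughly 0.02 to 20 µM, with validated dilution above that.
- Blanks, pooled urine and duplicate low, medium and high controls per batch, plus recovery and matrix effect checks.
- Creatinine measurements.

Compare servings as µmol excreted per 24 hours. Baseline spots, normalised to creatinine, show background exposure but cannot be subtracted directly from daily totals. Expect some non-producers, and note that excretion often continues beyond 48 hours.

Allow about a month each for procurement, a pilot on six to eight spare aliquots, and analysis. Include your dosing and collection schedule with the booking so we can confirm timing and cost.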